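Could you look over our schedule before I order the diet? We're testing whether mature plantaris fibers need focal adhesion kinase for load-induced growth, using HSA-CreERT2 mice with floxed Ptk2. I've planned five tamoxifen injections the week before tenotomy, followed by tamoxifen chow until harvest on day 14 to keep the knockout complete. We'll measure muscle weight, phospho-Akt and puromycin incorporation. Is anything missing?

Skip the chow and move the injections earlier. Tenotomy activates satellite cells, and their progeny switch on HSA while differentiating, so you could delete Ptk2 there, probably before fusion. Disrupted fusion can itself lower phospho-Akt and protein synthesis, mimicking the fiber defect you're seeking.

Before surgery, inject daily from day −18 to −14. Confirm deletion and protein loss in unoperated muscle, waiting longer if necessary. From surgery onward, give no tamoxifen.

On days 3–7, test sorted myogenic cells, including the differentiating fraction. Tamoxifen-dependent recombination means you need more clearance time. Please do this check, because the case for progenitor deletion is indirect and other groups' findings are mixed.

On day 14, measure fiber cross-sectional area, as weight can increase without hypertrophy. Expect most fibers to have received a progenitor, and quantify restored Ptk2 by in situ hybridization. Estimate the share of intact myonuclei as 1 − (initial recombination efficiency × sham nuclei per fiber ÷ overloaded nuclei per fiber). If expression recovers substantially, normal growth leaves your question open.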